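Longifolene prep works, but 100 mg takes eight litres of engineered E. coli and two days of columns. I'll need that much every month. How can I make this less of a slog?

If it needn't come from your strain, buy it, since natural (+)-longifolene is inexpensive.

Otherwise, simplify the purification first. Longifolene barely sticks to silica, so pass a pentane extract through a short plug and check it by GC. Save silver nitrate silica for stubborn olefin isomers. If dodecane is what makes the columns slow, replace it with lower-boiling nonane, or use about 20 g/L washed XAD-4 resin and elute with pentane. Evaporate cold under mild vacuum, as the product is easily lost.

You're isolating only about 12 mg/L, so compare that with the crude titre. A large gap means workup losses. If they're close, add a mevalonate plasmid if you lack one, and try induction at 20 to 25°C. With that plasmid, a trc-driven synthase can be limiting, so test T7 against it in a DE3 host, though some enzymes gain little. Finally, purify several months' supply at once and store it under nitrogen at −20°C.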